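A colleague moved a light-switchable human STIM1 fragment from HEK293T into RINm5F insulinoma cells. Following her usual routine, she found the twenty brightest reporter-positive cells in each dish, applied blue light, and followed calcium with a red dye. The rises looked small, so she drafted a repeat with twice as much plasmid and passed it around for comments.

Doubling the plasmid may push the wrong way. This fragment depends on the cells' own Orai, and heavy expression can weaken its effect, so she may have picked her worst responders. That behavior is documented in just one β-cell line, but her movies can test it. She should reanalyze every positive cell, however faint or unresponsive, and plot fractional calcium signal change at about 100 seconds against brightness. A falling curve calls for less plasmid or co-expressed human Orai1, which should let bright and dim cells respond similarly.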